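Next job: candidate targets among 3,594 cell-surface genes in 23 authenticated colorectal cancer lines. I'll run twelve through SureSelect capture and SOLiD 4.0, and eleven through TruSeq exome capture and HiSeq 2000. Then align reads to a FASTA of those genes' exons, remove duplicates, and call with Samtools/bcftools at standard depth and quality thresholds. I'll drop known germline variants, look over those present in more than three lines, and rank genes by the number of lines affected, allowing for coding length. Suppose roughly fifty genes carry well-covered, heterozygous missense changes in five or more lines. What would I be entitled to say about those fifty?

I'll start by comparing what gets sequenced with what it can align to. Exome capture collects roughly 20,000 genes, plus related pseudogenes, but my reference holds only 3,594. Around four-fifths of the exome reads therefore have no correct destination. Most will stay unmapped, but those from close paralogues and pseudogenes will settle on the nearest included exon, often with high mapping quality because their true locus is missing.

If an omitted copy is 98% identical, a 100-base read carries about two mismatches, which an aligner readily accepts. Two copies of that locus mixed with two of my target give an alternative allele fraction near 50%, with excellent depth. That looks exactly like a well-covered heterozygous change, and it recurs across lines and on both platforms. Only about 1.4% of my genes need such a relative to supply all fifty, which is very plausible among mucins, receptors and adhesion families. Random sequencing errors would rarely mimic this, and duplicate removal, length correction and inspection against the same reference won't fix it.

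Without matched normals, I also expect rare germline variants to survive filtering, perhaps a few dozen per line in these genes. Mismatch-repair-deficient lines could each add a hundred or more passengers, so even real recurrence needn't mean selection.

I could therefore call these only fifty genes with recurrent variant calls, many probably mapping artefacts, especially where the identical change repeats. I couldn't yet call them mutated genes or targets. I would realign to the whole genome with decoys, call again, and only then restrict to my list. Survivors need locus-specific confirmation and comparison with matched tumour-normal data.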